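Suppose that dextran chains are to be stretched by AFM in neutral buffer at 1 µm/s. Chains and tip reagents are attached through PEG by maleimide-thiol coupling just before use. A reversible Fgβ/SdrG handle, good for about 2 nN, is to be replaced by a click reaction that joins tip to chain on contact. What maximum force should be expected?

The new handle changes how often the other links are loaded. A connection that lets go spares its supports for another pull, whereas a permanent one is pulled until something breaks. If loading toughens those supports, only the first arrangement benefits.

The supports here are the maleimide adducts, so budgeting for more than 2 nN could leave the top of the dextran curve unrecorded.

With proteins, covalent pickup on such anchors can lower the maximum force. Repeated reversible pulls probably strengthen the adducts by promoting ring-opening hydrolysis, while a covalent tether fails with its rings still closed. For dextran and click pickup, a similar drop is a suspicion. Run a pilot with each handle, accept only single chains, and compare medians and upper percentiles at matched loading rates. Keep the reversible handle if the click tethers fall short.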